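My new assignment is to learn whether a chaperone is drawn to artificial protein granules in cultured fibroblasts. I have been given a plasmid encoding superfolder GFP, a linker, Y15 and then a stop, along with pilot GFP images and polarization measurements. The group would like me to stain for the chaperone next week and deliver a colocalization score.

The natural first move is to stain and score straight away. But this fusion ends on Y15, which can weaken assembly, so poor colocalization might only mean that I made few granules. I will move Y15 to the N-terminus, ahead of a short glycine linker, or add HA after it. Since the placement evidence is limited, I will compare both with the original at matched expression, looking for puncta and lowered anisotropy before staining. I will also keep superfolder GFP, whose weak dimerization probably helps make spots visible. A monomeric replacement could cluster yet look diffuse.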